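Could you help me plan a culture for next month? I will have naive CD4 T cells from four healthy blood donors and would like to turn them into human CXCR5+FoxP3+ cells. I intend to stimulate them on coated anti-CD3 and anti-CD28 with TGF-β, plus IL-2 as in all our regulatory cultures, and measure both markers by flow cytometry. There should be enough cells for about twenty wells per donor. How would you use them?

Make your lead condition 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4 from activation, without other cytokines. In mouse cells this gives about 40% double-positives, whereas supplementary IL-2 suppresses CXCR5 and IL-6 plus IL-21 nearly abolishes FoxP3. Whether human cells follow suit is unsettled.

For each donor, run replicates of that condition, a control without TGF-β, and three separate additions: 40 ng/mL IL-2, 10 µg/mL anti-IL-2, and IL-6 with IL-21. Count double-positives on day 3.5. This measures yield and cannot demonstrate suppression. Adopt a supplement only if it reproducibly raises that count.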